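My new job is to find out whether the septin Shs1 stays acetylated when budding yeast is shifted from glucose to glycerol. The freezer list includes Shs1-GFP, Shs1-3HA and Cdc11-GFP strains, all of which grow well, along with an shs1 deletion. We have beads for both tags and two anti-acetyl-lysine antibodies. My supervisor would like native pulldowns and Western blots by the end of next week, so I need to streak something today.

Shs1-GFP is tempting because its band would be unmistakable. But C-terminal GFP greatly weakens Shs1's acetylation signal, and even triple HA appears to, although poor recovery could contribute there. I could end up comparing two nearly blank lanes. Good growth tells me nothing about that risk.

So I will streak Cdc11-GFP and let it bring down untagged Shs1. The septins will stay together through washes in 300 mM sodium acetate with 0.5% NP-40. I will split each eluate between a silver stain and blots with both antibodies, using 7.5% gels and checking that Shs1 separates from Cdc3. Mass spectrometry can confirm the band, or I can cross the bait into the deletion and see it disappear.

For each carbon source, my readout will be the native Shs1 band's acetyl-lysine signal divided by the Shs1 recovered. I will draw no conclusion from a blank Cdc11-GFP band. The size of the tag effect has not been quantified, so I would compare normalized signals myself before using either Shs1 fusion later.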